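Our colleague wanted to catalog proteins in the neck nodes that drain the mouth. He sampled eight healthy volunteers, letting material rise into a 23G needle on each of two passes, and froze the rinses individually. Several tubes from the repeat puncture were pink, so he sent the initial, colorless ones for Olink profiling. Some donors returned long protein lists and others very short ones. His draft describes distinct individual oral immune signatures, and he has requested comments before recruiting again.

The draft should wait until he has assayed the first flush of each second pass. Choosing by color guards against blood while overlooking recovery, which can matter more. The few microliters in a needle end up about a hundred times more dilute, so a poor pass loses many proteins below detection. Second passes tend to give richer profiles that agree better between donors. The initial puncture might loosen the tissue, but that idea is untested.

New volunteers should again have two passes into one node with fresh 23G needles and no suction. Each needle gets four separate 1 mL flushes of ice-cold PBS. After a five-minute spin at 400 g, the supernatants go individually to −80°C and only the cells are pooled. The second pass's first flush is assayed alone because subsequent flushes carry less protein. Pinkness belongs in the records and is no reason to discard it.

He should then measure what blood contributes. For at least some donors, he should fill a matching needle from a finger prick, flush with 1 mL of PBS, and handle it identically. Serum diluted 1:100 offers an additional reference. Applying the same detection rule everywhere, he should count proteins found in the aspirate but not its control. On a broad panel, expect a sizable minority of targets to qualify, with many not shared by every donor. Scarce monocytes, MAIT cells, and Vδ2 T cells alongside enriched follicular helper T cells would also speak against heavy contamination.

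This preference rests on sparse evidence, so he should compare both first flushes for that count, total signal, and agreement between donors. Other sites, gauges, suction, or diseased nodes would need their own comparison, and third passes are untested.

Finally, calling the proteins oral requires a node from another region. Even enrichment over blood cannot distinguish local secretion from lymph delivery or cell damage.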